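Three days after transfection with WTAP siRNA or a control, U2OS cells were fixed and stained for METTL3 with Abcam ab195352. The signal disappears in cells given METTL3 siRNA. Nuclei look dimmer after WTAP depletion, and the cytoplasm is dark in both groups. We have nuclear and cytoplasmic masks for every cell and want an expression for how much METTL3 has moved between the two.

The usual expression is nuclear intensity divided by cytoplasmic intensity, but it assumes equal detection, and ab195352 barely stains cytoplasmic METTL3.

Write the background-subtracted means as In = a × N and Ic = b × C, where N and C are concentrations and a and b are detection efficiencies. Then In/Ic = (a/b) × (N/C). With b near zero, the ratio is inflated, and protein leaving the nucleus seems to vanish. Knockdown removes signal whatever b is, so it cannot expose the problem. Neither can a whole-cell western, where this antibody detects both pools.

No correction factor is known, so b must be raised at the bench. Stain fresh coverslips with Proteintech 15073-1-AP, titrated against METTL3-depleted cells in both compartments. Confirm that it reports cytoplasmic protein seen in clean fractions and by anti-tag staining of tagged METTL3. Then calculate In/Ic per cell, reporting both terms too.

This antibody difference rests on one laboratory's work, so check that your images and fraction blots move in the same direction after WTAP depletion.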